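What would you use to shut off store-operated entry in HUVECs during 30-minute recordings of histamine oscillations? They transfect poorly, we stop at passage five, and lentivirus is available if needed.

I'd use a CRAC channel blocker, which avoids transfection and costs no passages. Preincubate with 10 µM GSK-7975A or Synta66 for 20 to 30 minutes and keep it present throughout, with matched DMSO controls. Gadolinium at 1 to 5 µM is a cheap cross-check in HEPES saline without phosphate, bicarbonate or albumin. Avoid 2-APB, which also affects IP3 receptors.

Check the block by adding back 2 mM calcium after 1 to 2 µM thapsigargin in calcium-free buffer. For oscillations, start near 1 µM histamine, since high doses give plateaus.

If you need genetic evidence, transduce at passage two with lentiviral, fluorescently tagged ORAI1-E106Q and image three to four days later without selection. Aim for about half the cells positive, so each field contains its own controls. Depending on cell type, this mutant may leave enough entry for spiking despite a flat add-back, so check whether 5 µM gadolinium stops any remaining oscillations.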